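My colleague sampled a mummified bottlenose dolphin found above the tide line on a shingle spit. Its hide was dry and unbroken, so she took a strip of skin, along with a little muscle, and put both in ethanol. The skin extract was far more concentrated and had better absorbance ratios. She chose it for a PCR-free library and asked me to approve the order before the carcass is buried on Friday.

Readings like these arise because skin gives abundant, clean DNA even when that DNA is broken, probably by sun and weather. Concentration does not predict fragment length, and sheltered muscle can retain longer pieces, especially if stored frozen.

Before Friday, she should cut deep muscle from below and behind the dorsal fin, bag it, and freeze it at −20 °C without ethanol. Yield may be low, so she needs enough for several extractions. Findings differ among laboratories, so she should run both tissues on a gel before I approve either.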